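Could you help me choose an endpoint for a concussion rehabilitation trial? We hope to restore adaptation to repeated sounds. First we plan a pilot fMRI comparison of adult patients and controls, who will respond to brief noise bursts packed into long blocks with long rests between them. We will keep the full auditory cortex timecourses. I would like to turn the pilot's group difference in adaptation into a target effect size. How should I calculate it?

The customary calculation subtracts late signal from early signal, but that number can differ without any adaptation. In a linear model, the undershoot after each burst subtracts from subsequent responses. Weaker undershoots leave the first peak almost unchanged and raise the plateau, so you risk sizing the trial around an inflated adaptation effect.

Convert each timecourse to percent change from the few seconds before the block. Using the curve pooled over everyone, fix windows for the initial peak, the plateau and the dip after the sounds stop. Estimate the group difference and its confidence interval in each.

If the dips differ, begin by selecting patients and controls with similar dips and comparing their plateaus again. Treat that as a sensitivity check, which need not yield a correctly adjusted effect size. If the gap narrows, record widely spaced single bursts and see whether their summed undershoot differences predict it.

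Adopt the endpoint only if initial peaks are similar and the plateau gap stands among people with similar dips. Otherwise, do not base your sample size on it.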